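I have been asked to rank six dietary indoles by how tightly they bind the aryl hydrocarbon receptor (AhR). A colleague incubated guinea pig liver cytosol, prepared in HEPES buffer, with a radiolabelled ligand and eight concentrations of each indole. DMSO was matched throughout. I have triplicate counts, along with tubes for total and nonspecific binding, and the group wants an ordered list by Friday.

A hasty ranking would mistake nonspecific counts for receptor binding, so I will subtract those first. Could the assay fluid also mislead me? That happens when living cells are dosed in DMEM, which strongly activates AhR itself, making PBS or pure adult human serum better for short exposures. These tubes held cytosol in buffer, with no culture medium, so the standard analysis applies. I will express specific binding as a percentage of vehicle, fit competition curves and rank by IC50, lowest first, treating values I cannot distinguish as ties.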